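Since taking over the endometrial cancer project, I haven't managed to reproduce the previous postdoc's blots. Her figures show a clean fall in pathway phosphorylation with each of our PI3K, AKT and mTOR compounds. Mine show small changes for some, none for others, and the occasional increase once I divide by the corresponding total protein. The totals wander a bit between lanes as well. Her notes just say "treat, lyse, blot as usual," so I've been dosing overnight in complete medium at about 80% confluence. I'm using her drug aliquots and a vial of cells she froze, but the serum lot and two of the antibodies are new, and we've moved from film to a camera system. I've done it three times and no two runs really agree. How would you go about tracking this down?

My best bet is the overnight treatment in complete medium. That allows feedback to reactivate the pathway and total proteins to change, and she may have dosed for only an hour or two. Ask her, or check her figure legends and dated films.

First, run vehicle and one compound per class for 1 hour and overnight, at her concentrations, on cells about 60–70% confluent and fed the day before. Lyse on ice with fresh phosphatase inhibitors. Blot pAKT, pPRAS40 and pS6, and examine phospho and total signals separately against a total protein stain.

- If 1 hour works and overnight doesn't, timing is the explanation, so use 1–2 hours.
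- Some increases are expected. ATP-competitive AKT inhibitors usually raise pAKT, and rapalogs can through feedback, so judge them by pPRAS40 and pS6, respectively.
- If totals wander with the stain, fix loading or transfer. Run a twofold lysate dilution series to check linearity, especially as film can make decreases look cleaner.
- If the stain is even but total AKT falls overnight with an ATP-competitive AKT inhibitor, that can be a real drug response. It inflates pAKT/total AKT, so report each against the stain.
- If the vehicle signal is weak, suspect the new serum or antibodies. Starve for 4 hours, add drug for the last hour, and stimulate with 100 nM insulin for 15 minutes. Any of her old lysates would test the antibodies directly.

If short treatment still fails with sound detection, try fresh compounds, then check mycoplasma and cell identity.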